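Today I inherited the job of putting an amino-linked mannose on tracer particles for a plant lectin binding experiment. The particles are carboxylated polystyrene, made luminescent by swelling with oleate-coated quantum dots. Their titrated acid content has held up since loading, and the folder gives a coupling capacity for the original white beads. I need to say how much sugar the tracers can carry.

Neither number answers this. Such dots settle at the surface and seem to block carboxyls while their oleate props up the titration. I might have only a third of the original capacity, though evidence for that fraction is thin. I will measure the tracers themselves beside the white beads: couple saturating N-APPA with EDC/sulfo-NHS, wash, cleave with TCEP, and read the pooled, bead-free supernatants at 343 nm. My ceiling in nmol/mg is 10⁶AV/(8,000lm), for blank-corrected absorbance A, V mL of liquid, an l cm path and m mg of beads.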